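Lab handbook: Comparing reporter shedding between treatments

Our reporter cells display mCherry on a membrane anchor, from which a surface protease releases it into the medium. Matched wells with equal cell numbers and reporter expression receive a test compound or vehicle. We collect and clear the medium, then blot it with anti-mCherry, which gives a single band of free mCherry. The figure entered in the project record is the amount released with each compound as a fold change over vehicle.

Ordinary densitometry is appropriate for this assay. Trouble arises when free mCherry is compared with intact fusion to calculate a cleaved fraction, because the fragment can give much less blot signal per molecule. Here, free mCherry is compared with free mCherry, so its detection efficiency cancels and no correction is needed.

1. Load equal volumes of medium, with the vehicle sample on the same membrane. This gives all lanes the same transfer and antibody conditions.

2. Check a total-protein stain for even loading and transfer, since a local defect could mimic a treatment effect.

3. Include a dilution series of the strongest sample and work within its linear range. Saturation would compress real differences.

4. Subtract background and divide each treated band by the vehicle band. Both contain the same species, so this ratio gives relative release directly.

5. Repeat with independent cultures to assess variability, and record the result as fold change in released mCherry. That label matches what was measured, since the assay does not determine the percentage of reporter cut.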